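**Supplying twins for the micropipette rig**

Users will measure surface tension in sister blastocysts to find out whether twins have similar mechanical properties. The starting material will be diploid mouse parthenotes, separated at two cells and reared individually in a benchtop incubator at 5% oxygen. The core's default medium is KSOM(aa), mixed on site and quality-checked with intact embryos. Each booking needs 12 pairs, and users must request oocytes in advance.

The medium is checked on intact embryos, but these will be parthenote halves. Such halves form blastocysts erratically in home-made KSOM(aa) that supports whole parthenotes and fertilized halves. That is known for B6C3F1 at atmospheric oxygen, and is not established at 5%.

1. Start with a commercial single-step human IVF medium, such as CSC, because these media support substantial blastocyst formation from split parthenotes.
2. Divide one activation batch between it and core medium in the benchtop incubator, so that both arms share oocytes and gas. Keep sisters in the same medium.

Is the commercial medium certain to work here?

No. The cause of the failure is unknown, and your yield at low oxygen has to be measured.

3. Include intact parthenotes to locate faults. If only halves fail in both media, inspect splitting and single-cell culture. If everything fails, inspect oocytes, activation and incubation.
4. Count pairs with two, one or no blastocysts, since the rig needs both sisters.
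5. Switch unless core medium does equally well. Request oocytes from your complete-pair yield, allowing for activation, splitting and measurement losses.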